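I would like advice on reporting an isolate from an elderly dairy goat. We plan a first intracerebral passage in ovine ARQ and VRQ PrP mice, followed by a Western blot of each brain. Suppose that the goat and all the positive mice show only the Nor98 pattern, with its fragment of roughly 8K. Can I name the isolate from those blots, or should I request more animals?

You can name it from the blots. Extra hosts are needed when the call rests on 19K versus 21K, because experimental goat BSE gives 21K in some tgShpIX ARQ mice and classical scrapie often gives 19K in VRQ mice. In that case you would look for much weaker transmission in VRQ mice than in both ARQ and bovine PrP mice.

Your call rests on the roughly 8K pattern, which neither BSE nor classical scrapie produces in these mice. Run the blots beside a Nor98 control and, if they look as you describe, report Nor98.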